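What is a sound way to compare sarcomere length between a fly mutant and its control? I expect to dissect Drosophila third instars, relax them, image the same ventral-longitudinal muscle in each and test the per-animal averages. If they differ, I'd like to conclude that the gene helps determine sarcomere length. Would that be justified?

You would first have to consider size. Sarcomeres in these muscles are longer in bigger larvae, and being in the same instar very probably doesn't remove that link. The picture differs between labs, so see what your own stock does.

Prepare some 20 non-Tubby controls of different sizes but similar age, stretching none more than the others. Graph sarcomere length against fibre length. The slope, multiplied by the mean fibre-length difference between mutant and control, estimates the difference expected from size.

If that is a noticeable share of your effect, restrict both groups to a common range, such as 400–500 µm. If the mutation itself changes fibre length, try that length as a covariate instead.

Are these fixes guaranteed? No. A window is workable but hasn't been shown to beat other options, so confirm that the remaining fibre-length gap times the slope is small. Nobody can yet say how well the covariate corrects, and it can remove a real effect when sarcomere changes cause the fibre difference.

Keep your original test if size is clearly unimportant. Otherwise match or adjust, and show the uncorrected result too.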